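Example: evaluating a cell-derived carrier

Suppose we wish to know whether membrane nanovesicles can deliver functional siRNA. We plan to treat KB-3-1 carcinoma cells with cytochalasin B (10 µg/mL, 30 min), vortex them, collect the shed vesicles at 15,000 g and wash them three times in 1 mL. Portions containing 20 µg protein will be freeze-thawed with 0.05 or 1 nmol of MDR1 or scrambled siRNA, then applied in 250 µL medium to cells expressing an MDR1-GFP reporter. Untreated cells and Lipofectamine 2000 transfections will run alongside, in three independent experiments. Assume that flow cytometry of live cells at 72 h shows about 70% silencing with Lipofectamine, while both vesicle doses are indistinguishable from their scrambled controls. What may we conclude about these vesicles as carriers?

I want to know whether anything in the preparation could hide successful delivery. Cytochalasin B is the obvious candidate, since it disrupts actin and could impair uptake. It starts at about 20 µM. If each wash leaves roughly 50 µL behind, three washes dilute it about 8,000-fold, to a few nanomolar, before further dilution into medium. Membranes will retain some extra, but its effects are reversible and generally require near-micromolar concentrations. Carryover would need to be roughly a hundred times my estimate, and the drug is not a direct inhibitor of RNA interference anyway.

Could the vesicles themselves mask silencing? They come from cells without the reporter, so they bring no GFP, and the scrambled controls match their autofluorescence and general effects on cells. Their endogenous RNA would have to block the silencing machinery almost completely for three days, which seems very unlikely at this dose. Lipofectamine shows that the siRNA, reporter and 72-hour readout work.

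Then I consider freezing and thawing, which may trap little siRNA, damage vesicles or expose the cargo to nucleases. The nominal doses are 200 nM and 4 µM, so even 1% intact loading would supply about 2 and 40 nM, concentrations at which an effective carrier can silence. Loading could be poorer than that, but this would be a real failure of the formulation, although it would leave other loading methods untested.

I would conclude that these vesicles, prepared and loaded this way, do not deliver detectable functional siRNA to these cells across a twentyfold dose range. The negative result is credible, and drug carryover is an unlikely explanation. It does not reveal whether loading, cargo stability, uptake or endosomal escape failed. Measuring nuclease-protected siRNA and then imaging labelled cargo in recipient cells would help locate the failing step.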